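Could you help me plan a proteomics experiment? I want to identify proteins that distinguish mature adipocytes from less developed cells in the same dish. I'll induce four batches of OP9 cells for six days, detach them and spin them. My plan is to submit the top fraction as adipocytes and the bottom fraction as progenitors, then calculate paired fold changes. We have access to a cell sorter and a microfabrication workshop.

Change how you obtain the two groups. At six days, OP9 cultures give no floating layer, and the pellet contains all stages, including many cells above 35 µm. Your supposed progenitors would include the adipocytes, making the fold changes meaningless.

Start with a small spin. Look for nucleated, lipid-rich cells in the surface, supernatant and pellet, and compare their numbers and sizes with a mixed, unspun sample.

Ask the workshop for a deterministic lateral displacement chip, whose pillars divert large cells. It should lose under a tenth of them, against about half for a sorter running a 100 µm nozzle at 10 psi, though both figures are rough. A fabricated 42 µm gap with a one-fifteenth row shift separates OP9 at 19 µm. Calibrate yours, then load stirred, filtered cells in medium with 16% Optiprep.

Assess both outputs by diameter and droplet appearance, since many small OP9 cells contain lipid. Gently spin down the diluted outputs, and run your paired comparison on the large and small cells sorted from each pellet.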